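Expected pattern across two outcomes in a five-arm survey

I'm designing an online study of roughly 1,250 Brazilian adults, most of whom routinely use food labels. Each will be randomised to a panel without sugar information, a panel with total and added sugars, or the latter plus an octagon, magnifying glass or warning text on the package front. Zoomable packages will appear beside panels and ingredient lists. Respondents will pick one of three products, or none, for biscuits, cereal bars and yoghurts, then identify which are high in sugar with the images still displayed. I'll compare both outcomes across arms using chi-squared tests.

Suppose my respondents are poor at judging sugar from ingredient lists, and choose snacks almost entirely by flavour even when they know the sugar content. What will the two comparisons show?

Let's follow a respondent through the screens, with about 250 people per arm. The package shows flavour, the ingredient list gives sugar clues that they read poorly, the sugar panel supplies numbers, and the front label interprets those numbers. Choice comes first, so the sugar question cannot prime it. The images then stay visible, so identification tests use of the information without relying on memory.

Could people overlook their label, especially if they need to zoom, and so hide an effect on choice? If a quarter missed it, a real twelve-point effect would shrink to about nine. But dilution needs an effect to dilute, and we have assumed that people choose by flavour even when they know the sugar content. Perfect attention would still leave choices nearly unchanged. For identification, we are directly asking habitual label users about sugar with the labels in view, so widespread overlooking is unlikely. We should keep everyone in their randomised arm.

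We should also ask what else the packaging does. Flavours and artwork might suggest sweetness, allowing correct guesses without sugar information. Those cues are the same across arms, however, and would erase the contrast only if they made the control group almost always right. That is unlikely when people must distinguish among similar biscuits, bars or yoghurts.

We therefore expect a clear difference across arms in identifying high-sugar products, and little or none in product choice. Identification should be worst without sugar information, better with total and added sugars, and probably best with the front labels, although our assumptions do not rank those three formats. Testing each food category separately, so that each person contributes once per test, the identification chi-squared should be significant and the choice one probably not. That would accurately reflect labels that inform these respondents without changing what they pick.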